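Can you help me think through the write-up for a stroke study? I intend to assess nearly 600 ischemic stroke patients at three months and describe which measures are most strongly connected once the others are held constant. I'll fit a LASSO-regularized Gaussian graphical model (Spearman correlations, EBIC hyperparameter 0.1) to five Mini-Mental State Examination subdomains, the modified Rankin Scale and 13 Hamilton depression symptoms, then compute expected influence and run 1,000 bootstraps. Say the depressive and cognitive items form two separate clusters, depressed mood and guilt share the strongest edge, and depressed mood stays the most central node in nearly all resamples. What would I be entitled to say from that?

Let's look at what we are comparing. Each edge is an association with every other node held constant, including the Rankin score, which measures disability rather than a symptom. Could that adjustment distort the ranking? Disability would have to account for much of what some symptoms share, or be a strong common consequence of them. That is most plausible for work and activities or psychomotor slowing, and much less so for mood and guilt. With 17 other nodes already in the model, we would expect modest changes, and adjusting for disability fits your question. A refit without it would show how much it matters.

Next, our clusters coincide with two instruments, a performance test and a symptom interview. Shared method strengthens links within each, and LASSO removes weak links between them. That could sharpen the separation, so we shouldn't claim independence, but it wouldn't explain why mood outranks the other Hamilton items, which share its method and number of potential neighbours.

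We can therefore report the result as you describe it. In these patients, three months after ischemic stroke, depressive and cognitive measures formed two clusters, depressed mood and guilt had the strongest estimated regularized partial correlation, and depressed mood had the highest expected influence, a ranking stable under resampling. To call that edge significantly stronger than the others, we need the bootstrapped edge differences to support it. These are conditional associations among the measures included at one time point, so they don't establish that mood drives other symptoms or is the best treatment target.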